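In cultured pig intestinal cells (IPEC-J2) exposed for up to eight hours, extracts of several dried microalgae cause much less visible damage if the powder is washed before its cells are broken. Simply homogenising powder and diluting until the cells survive can therefore restrict you to far lower doses and give a different toxicity ranking.

Washing raises the tolerated dose roughly tenfold to a thousandfold for Chlorella, Spirulina and a Scenedesmus/Chlorella mix, but makes little or no difference for Haematococcus. These differences may reflect the production lot rather than the species. Some toxicity remains, especially with Spirulina.

The likely explanation is that something harmful washes out, possibly growth-medium salts or the algae's own soluble compounds. Washed extracts remain strongly coloured and still change gene expression, so simple loss of biomass is unlikely to explain the largest gains.

Compare washed and unwashed material from your own lot before choosing doses:

1. Suspend the powder at 10% w/v (10 g per 100 mL) in isotonic culture medium and split it in two.
2. Wash one half twice with medium by low-speed centrifugation, saving the washes. Resuspend to its starting volume.
3. Prepare both extracts identically. One workable recipe is to bead-homogenise at 4°C, confirm breakage by microscopy, centrifuge at 200 × g for 10 minutes and store supernatant aliquots at −70°C.
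4. Test both extracts and the washes on one plate for your full intended exposure, alongside a medium-only control. Express doses as starting powder, using tenfold steps from 1% to 0.0001%, then refine near the limit. Look for cell rounding and detachment.

If the limits match, skip washing. If the washed extract is better tolerated, compare pigment or protein in the two extracts, subtracting a medium-only blank. A gain that disappears at matched content should be treated as lost material. If the gain persists, wash when you need higher doses, confirm that the activity you want remains and report both limits. Toxic washes show that something harmful was removed.

The effect isn't established for other species, cell types or longer exposures, or for seaweed and other dried microbes. Because washing could discard compounds you want, run the comparison in those cases too.

Use unwashed powder when you are studying the whole product as consumed, or when survival is the only concern and cells already tolerate the dose you need. Whichever preparation you choose, work below its limit, for example at half, and confirm that the cells stay healthy.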